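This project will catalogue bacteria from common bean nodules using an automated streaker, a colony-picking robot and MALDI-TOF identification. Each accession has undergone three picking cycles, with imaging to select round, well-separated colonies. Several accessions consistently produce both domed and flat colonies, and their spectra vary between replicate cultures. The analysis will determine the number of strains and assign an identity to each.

We will treat every accession with two morphologies as a suspected mixture and disperse it before counting strains. A round, isolated colony can grow from a clump of different bacteria, which the robot will transfer together however many cycles it runs.

Single colonies will be vortexed at the highest setting for five minutes in sodium deoxycholate buffer. Because this treatment has had little validation, we will test a range of dilute concentrations against buffer alone. Any concentration that eliminates one type will be rejected.

Dilution plates will be incubated for at least seven days before several colonies of each form are picked. Each line must show one morphology and consistent BOX-PCR profiles across three independent cultures. We will identify lines by 16S sequencing and MALDI-TOF, and test them individually on beans with uninoculated controls. Non-nodulators will be retained, and unexpected nodulators checked for nodC and nifH.

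Stable, genetically different lines will count separately, even within one species, and their spectra will replace the originals. Genetically matched forms will be assessed for dimorphism. All others will be reported as having unresolved purity.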